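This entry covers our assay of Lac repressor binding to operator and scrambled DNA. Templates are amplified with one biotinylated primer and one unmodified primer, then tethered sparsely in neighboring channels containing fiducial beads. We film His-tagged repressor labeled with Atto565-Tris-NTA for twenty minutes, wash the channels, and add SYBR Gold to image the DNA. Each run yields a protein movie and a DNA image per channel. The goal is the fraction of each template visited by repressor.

Analyze these runs by ordinary colocalization with an off-target background correction. That correction can fail when DNA carries a mapping dye during protein exposure, because the dye may attract the protein's label, as has been reported qualitatively for Atto633 and Atto565-Tris-NTA. Such templates call for cutting the dye off at a restriction site before adding protein. Our DNA first meets a dye after the movie has ended, so there is nothing to cut off.

1. Locate isolated DNA spots in the stained image. Discard overlapping or unusually bright spots, since several templates at one position would inflate its chance of a visit.
2. Register the color channels and correct drift using the beads. The DNA image was taken last, so its coordinates must be carried back to each movie frame.
3. Choose a colocalization radius from the measured offsets between protein and DNA. A tight radius loses real events, while a loose one admits surface binding.
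4. Score each position as visited or unvisited. Use the same intensity threshold, minimum duration, and observation time for both templates, because all three affect the count.
5. Score DNA-free positions by the same rules to obtain the background fraction b. This measures chance landings on the coating in each channel.
6. Convert the observed fraction f to a corrected fraction, (f − b)/(1 − b). The denominator allows for positions that had both a real visit and an independent background event.
7. Report the operator and scrambled values together, with molecule counts and the variation between runs. The scrambled template shows how much binding occurs without the recognition sequence.

If scrambled DNA scores above background, nonspecific DNA binding is a reasonable reading, since Lac repressor is known to bind DNA outside its operator. No primer redesign or digestion is needed.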